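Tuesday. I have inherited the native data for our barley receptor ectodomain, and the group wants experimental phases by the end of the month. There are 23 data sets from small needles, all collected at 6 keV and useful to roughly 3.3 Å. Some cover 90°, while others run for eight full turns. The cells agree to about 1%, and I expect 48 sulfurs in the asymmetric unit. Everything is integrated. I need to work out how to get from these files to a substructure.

My habit would be to run AIMLESS and drop crystals if no signal showed. But I am looking for differences of about 1%, and leftover scaling error could bury those however many observations I have. I would be blaming needles for a merging problem.

So I will check the indexing and put all 23 unmerged sets through phenix.scale_and_merge, Friedel mates apart, for its local scaling and anomalous weighting. My shortest sweep has about 0.03 times the observations of my longest, so minimum_datafile_fraction must come down from 0.30 to 0.02. A set with no anomalous correlation of its own stays in.

I want multiplicity in the hundreds and I/σ comfortably over 100, since figures of several dozen may look generous and still fail. Only if this merge is weak will I request more long, low-dose sweeps. Then come SHELXC and up to 10,000 SHELXD trials, cutting where d″/σ drops to 1.3–1.4.

This advice rests on little evidence, so I will run a conventional merge alongside and compare the anomalous statistics.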